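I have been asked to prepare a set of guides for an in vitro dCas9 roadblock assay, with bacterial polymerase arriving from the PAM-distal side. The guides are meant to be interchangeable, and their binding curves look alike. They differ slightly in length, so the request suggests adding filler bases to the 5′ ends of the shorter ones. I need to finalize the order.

Read-through in this orientation depends on how the guide's 5′ end is paired, because that is where polymerase begins displacing it. Unpaired filler would weaken the block, probably by helping RNA and DNA separate, and binding curves would not reveal this. I will order the guides unpadded. Should we need stronger blocking, I will use a short inverted repeat that pairs with the displaced DNA strand and bridges the bubble. Support for the tail effect is limited, so I will include one padded guide and test it against its plain twin.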